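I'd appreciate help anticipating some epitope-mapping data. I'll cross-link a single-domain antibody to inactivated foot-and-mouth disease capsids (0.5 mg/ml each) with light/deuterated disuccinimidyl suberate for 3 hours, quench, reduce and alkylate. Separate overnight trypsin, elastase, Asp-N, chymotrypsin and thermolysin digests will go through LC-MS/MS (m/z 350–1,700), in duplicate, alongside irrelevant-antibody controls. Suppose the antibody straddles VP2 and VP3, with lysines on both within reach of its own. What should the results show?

You should see antibody peptides cross-linked to both VP2 and VP3, appearing as light/heavy doublets, recurring in duplicates and absent from the irrelevant-antibody controls. The linked lysines should cluster across the VP2–VP3 boundary on the capsid surface.

A site could be missed if its peptides were too long, too short or poorly ionised, particularly as modified lysines resist trypsin. However, your other four proteases cut at different residues and generate overlapping peptides, so losing every link to either protein in all five digests is unlikely.

Expect the combined data to identify both VP2 and VP3, with the links marking residues in or near the antibody's footprint.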